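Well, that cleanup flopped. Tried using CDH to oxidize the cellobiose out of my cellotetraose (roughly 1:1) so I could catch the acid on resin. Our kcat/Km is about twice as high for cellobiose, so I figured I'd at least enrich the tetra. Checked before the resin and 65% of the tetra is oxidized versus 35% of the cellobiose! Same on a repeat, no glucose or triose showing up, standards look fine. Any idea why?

My best bet is that your CDH favors the longer chain when the two compete. Constants from short assays on single sugars can understate that preference, so a twofold edge for cellobiose isn't a safe basis for a cleanup. The ratio of the logs of the fractions remaining gives the actual selectivity. Yours favors the tetra about 2.4-fold, roughly fivefold away from your prediction. The cause of such gaps is uncertain, and they may not occur with every CDH. Neither tighter binding alone nor an uneven starting ratio explains them.

The individual constants could also be off. CDH often has a low Km for these sugars, and a limiting acceptor lowers the apparent value further, so the initial slope is easily misjudged. Substrate inhibition by cellobiose can also distort the fit. Check that you had points well below Km, and remeasure there if not. Next, the preference may differ with the pH, temperature or acceptor used in the cleanup, in which case moving to assay conditions should restore it. Finally, an oxidized product could be hiding under the cellobiose peak, which clean sugar standards wouldn't reveal.

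Check that last one first by passing a little reacted mixture through the resin and reinjecting it. If cellobiose shrinks relative to the tetra, adjust your separation. Otherwise, run the mixture under both assay and cleanup conditions, measuring both sugars and both acids at around 20%, 40% and 60% conversion. If the tetra wins in both, trust the mixture result, even if the individual fits are sound.

I'd drop CDH for this cleanup either way. Even with a true twofold preference, removing 90% of the cellobiose would leave only 32% of your tetra, at about 76% molar purity.

Use size exclusion on a long Bio-Gel P-2 column in water, loading about 1 to 2% of the bed volume. For a few milligrams, semipreparative HILIC is quicker, and for grams, charcoal with a stepwise ethanol gradient is cheaper. Keep both failed batches, since the remaining tetra is still recoverable. Let the lactones hydrolyze near neutral pH before removing the acids on resin, because uncharged lactone can slip through.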